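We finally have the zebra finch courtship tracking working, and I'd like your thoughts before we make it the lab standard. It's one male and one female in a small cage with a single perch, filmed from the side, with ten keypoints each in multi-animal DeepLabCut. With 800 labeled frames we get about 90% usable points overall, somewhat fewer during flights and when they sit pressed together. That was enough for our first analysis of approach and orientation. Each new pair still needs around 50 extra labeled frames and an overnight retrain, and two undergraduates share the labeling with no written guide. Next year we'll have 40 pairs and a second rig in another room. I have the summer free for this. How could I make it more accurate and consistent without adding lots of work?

Spend the summer building one shared model that handles new pairs without retraining. Otherwise, 40 pairs means 2,000 more labels and 40 slightly different measuring instruments.

1. Write a one-page labeling guide with pictures, covering landmarks, left versus right, and hidden points. Have both students label the same 30 frames, resolve disagreements and correct the old labels accordingly.
2. Build the second rig now, matching the view, background and lighting. Exposures of 1/1000 second or shorter, with bright flicker-free light, reduce flight blur.
3. Pool all existing labels and add about 400 frames across both rigs and as many birds as possible, favoring contact and flight. Variety matters more than frames per bird.
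4. Turn on identity learning if you haven't, labeling male and female consistently, since their plumage helps prevent swaps.
5. Test on three or four entirely unseen pairs, covering both rooms, and compare approach and orientation with hand scoring. If visible points still vanish during contact, try the same labels in a single-animal project (male_beak, female_beak and so on), which avoids losing points while grouping them into birds. Switch only if it gets clearly more of your hand-labeled test points right.
6. Freeze the model, settings and software version for the study.

For each new pair, watch two minutes of tracked video and add labels only if you see swaps or usable points fall below about 85%. Batch those fixes into one retrain, then rerun everyone. I wouldn't chase the last 10%, since many of those points are simply hidden from a side camera.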